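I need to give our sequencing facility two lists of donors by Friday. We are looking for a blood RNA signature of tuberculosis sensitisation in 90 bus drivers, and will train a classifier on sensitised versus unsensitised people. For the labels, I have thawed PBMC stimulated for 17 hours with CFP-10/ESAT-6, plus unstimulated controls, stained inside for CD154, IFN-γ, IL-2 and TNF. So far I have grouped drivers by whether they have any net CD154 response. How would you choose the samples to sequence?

Rebuild the two groups from the cytokine data before choosing any samples. Your classifier will learn whatever the labels represent, and net CD154 may put many unsensitised drivers on the sensitised list. Its overnight background can be large enough that chance differences and non-specific activation survive subtraction. Those wrong labels would dilute a true RNA signature, however deeply you sequenced.

Start by viewing the raw control frequencies of all four markers. Then gate CD4 cells that make one or more of IFN-γ, IL-2 and TNF, regardless of CD154, and record the number of gated cells and total CD4 cells in each well.

Next, test each driver's stimulated counts against their control counts. MIMOSA, a Bayesian mixture model, is designed for this, although one-sided Fisher's exact tests with Benjamini–Hochberg correction will do. Put a driver on the responder list only when the false discovery rate is 1% or lower and stimulation has at least tripled the frequency. Any memory or activation measurements you later correlate with RNA should come from this list only, because background cells are not removed from those proportions.

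Check the labels before paying for libraries. This weakness of CD154 is not widely established, and other groups' findings conflict. Obtain interferon-gamma release assay (IGRA) results for your drivers and see whether the cytokine calls and the CD154 calls each track them. That is worth missing Friday for.

Finally, select responders and comparison drivers of similar age and sex, and spread both across sequencing batches. Because the strict rule overlooks some weak responses, draw the comparison group from nonresponders who are also IGRA-negative. Record CD154-only frequencies as a separate variable. They should not assign anyone to a group, but their meaning remains open and you may want to explore them later.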